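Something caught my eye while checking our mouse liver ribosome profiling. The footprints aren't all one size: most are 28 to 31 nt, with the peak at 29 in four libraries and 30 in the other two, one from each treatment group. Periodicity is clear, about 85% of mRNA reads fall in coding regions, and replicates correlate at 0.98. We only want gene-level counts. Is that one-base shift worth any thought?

No, not for gene-level counts. Mammalian footprints normally span about 28 to 31 nt, and a one-base shift in the peak usually reflects slight differences in nuclease digestion or gel cutting. Your periodicity, coding fraction and replicate agreement all look good, and the shift doesn't track with treatment.

Use one length window for all six libraries, say 26 to 34 nt, and count reads over coding regions, leaving out roughly the first 15 and last 5 codons to avoid initiation and termination peaks. Then take the raw counts into DESeq2 or edgeR as usual, with no correction for footprint size. If you later want codon-level analysis, calibrate the P-site offset separately for each read length in each library.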